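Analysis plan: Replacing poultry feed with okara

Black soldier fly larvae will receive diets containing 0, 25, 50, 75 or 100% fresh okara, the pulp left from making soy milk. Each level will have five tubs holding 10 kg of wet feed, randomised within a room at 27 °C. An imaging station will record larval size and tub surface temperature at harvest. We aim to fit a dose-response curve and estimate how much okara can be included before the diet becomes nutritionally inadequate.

1. Place a logging probe in the core of every tub at setup and record hourly until harvest. Changing the okara share may change when and how strongly the feed heats. Bulk diets can diverge by more than 20 °C and later converge, so a bend in the dose-response curve could reflect temperature. The imaging station sees only the surface on the last day.

2. Each day, measure pH and edge temperature and note where the larvae are feeding, because they may escape a hot centre.

3. Weigh a sample from each tub daily. Compute growth, in percent per day, as 100 × ln(W2 / W1) / d, where W1 and W2 are mean weights taken d days apart. Count survivors at harvest.

4. Draw temperature, pH and growth on a shared time axis. Tabulate the height, day and duration of each temperature peak. Test the inclusion-by-time interaction in a repeated-measures model with tub as the unit.

5. Examine whether growth falls during or after peaks. Total the hours above several thresholds, such as 37, 40 and 44 °C. Lethal air temperatures do not define a lethal core temperature, so no single cutoff will be decisive.

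6. Fit the dose-response curve. If temperature histories are similar throughout, heat is an unlikely explanation for its shape. Otherwise, label it as the joint effect of the diet and the conditions it created. A temperature covariate cannot reliably divide these when heating follows inclusion level.

7. If histories differ, repeat each level with and without cooling at fixed ration, moisture and larval density. Confirm that cooled tubs follow the same curve. Smaller weight differences under cooling would point to heat. Its effect on weight is not well established, so no correction factor will be assumed.

8. State batch size, depth and aeration with the recommended inclusion limit, since heating may differ in other tubs.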